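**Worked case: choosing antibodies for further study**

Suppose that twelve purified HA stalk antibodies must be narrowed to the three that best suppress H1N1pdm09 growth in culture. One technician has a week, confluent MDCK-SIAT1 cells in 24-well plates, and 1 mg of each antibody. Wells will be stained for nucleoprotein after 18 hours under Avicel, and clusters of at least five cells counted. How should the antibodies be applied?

The endpoint combines two processes, starting an infection and enlarging it. A screen can credit candidates only for the processes during which they are present, so brief treatment penalises those that act late.

Treating only the inoculum would rank these antibodies largely by entry inhibition. One that restrains spread, probably by binding HA made in infected cells, could be discarded despite being the best overall.

For stalk antibodies, the overlay can be the exposure that matters most. In the one characterised example, it gives full potency by itself, and leaving it out weakens apparent potency about tenfold. The twelve candidates need not all behave alike, so screen with continuous exposure. Preincubate, adsorb for one hour at 37°C with enough virus for 30 to 60 foci, and replace the inoculum with 0.5% Avicel containing the same final antibody concentration. Fit EC50s from about eight threefold dilutions. For routine work on the three finalists, compare continuous, overlay-only and washout schedules in triplicate, and abandon preincubation wherever the first two agree.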